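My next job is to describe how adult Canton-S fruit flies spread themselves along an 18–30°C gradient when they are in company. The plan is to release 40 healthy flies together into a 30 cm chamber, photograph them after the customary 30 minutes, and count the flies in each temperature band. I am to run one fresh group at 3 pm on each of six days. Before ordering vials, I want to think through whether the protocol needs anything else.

When would a half-hour wait cause trouble? It would if I were putting a long line of flies through one at a time. Canton-S adults pick warmer temperatures later in the day, so a session lasting many hours mixes time of day into the results. For solitary Canton-S flies on a 30 cm gradient, I would avoid that by reading at three minutes, which gives roughly the average obtained at 10–20 minutes.

Here, though, all 40 flies go in together, and every photograph is taken at 3:30 pm. No replicate falls later in the day than another. My question also concerns their distribution in company, which calls for a group assay at its usual duration. Short solitary trials would answer something else.

I'll equilibrate the gradient, keep the light and room conditions constant, and release each group at 3 pm. After 30 minutes I'll take the photograph and calculate the fraction in each band, treating each day's group as one replicate. The protocol stays as written, and I'll order the vials.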